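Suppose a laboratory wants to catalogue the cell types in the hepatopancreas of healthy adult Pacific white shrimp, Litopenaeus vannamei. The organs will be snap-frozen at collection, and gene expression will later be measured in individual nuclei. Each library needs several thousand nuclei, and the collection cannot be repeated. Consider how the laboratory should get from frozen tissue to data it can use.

**1. Should it follow the usual Tween-20 extraction?**

Its best bet is to leave the detergent out. Mechanical disruption alone gives smooth, round nuclei from this tissue, while Tween-20 preparations are, in bench experience, too degraded to use. That experience comes from separate preparations, so enzymes, handling or sample quality could explain the difference.

**2. How are the nuclei released instead?**

Transfer 10–50 mg directly from dry ice to 1 mL of ice-cold, detergent-free salt buffer with BSA. Mince for one minute, then pipette for 30 seconds with a P1000 and 30 with a P200. Strain at 40 µm and 20 µm, wash in buffer containing RNase inhibitor, and pellet at 500 g for five minutes at 4°C.

**3. Do intact outlines under trypan blue justify processing everything?**

No, because attractive nuclei can yield an unusable library. First split spare tissue from two or three animals, with and without 0.03% Tween-20, and count intact nuclei per milligram. Choose detergent only if it does at least as well. Check RNA quality and a small sequencing run, then proceed with reserves still frozen.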